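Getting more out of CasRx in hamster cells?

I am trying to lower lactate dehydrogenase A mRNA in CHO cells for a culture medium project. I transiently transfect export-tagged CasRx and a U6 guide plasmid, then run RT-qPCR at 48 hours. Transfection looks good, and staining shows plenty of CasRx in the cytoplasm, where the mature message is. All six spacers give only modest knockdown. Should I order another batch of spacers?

**Best answer**

Reclone the ones you have first. Your protein reaches the cytoplasm, but U6 guides mostly stay behind in the nucleus, and new spacers would do likewise. A modified U1 cassette gets them capped and exported.

Assemble these parts in order:

1. Use the human U1 promoter, about 400 bp.
2. Start transcription on adenosine.
3. Put the direct repeat and then your 23-nucleotide spacer in place of the whole snRNA. Keep neither stem-loop 4 nor the Sm site, which drives re-import.
4. Add the roughly ten native downstream nucleotides.
5. End with the U1 3′ box, without a polymerase III terminator or polyadenylation signal.

Also try untagged CasRx, with no nuclear localisation signal, as it tends to outperform the export-tagged version.

The evidence is from human lines and mostly reporters, so verify the benefit in CHO. Test matched spacers under U1 and U6, normalising each to its own non-targeting guide. For RNA FISH, co-express CasRx, because unbound U1 guides appear to decay.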